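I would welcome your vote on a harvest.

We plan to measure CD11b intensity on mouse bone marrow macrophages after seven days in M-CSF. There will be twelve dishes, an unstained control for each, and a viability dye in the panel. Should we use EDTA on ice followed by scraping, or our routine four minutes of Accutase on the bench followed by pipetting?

Macrophage autofluorescence is the usual anxiety, but your unstained controls will account for it.

What catches my eye is an enzyme acting just before a surface measurement, because recovery procedures can dislodge exposed components. The enzyme complex formate hydrogenlyase, for example, emerges from oxygen-free purification active but nearly without one subunit, possibly owing to hydrogen in the chamber. With tightly attached GM-CSF macrophages, people resort to longer Accutase digestion at 37°C, and CD11b staining drops, probably through proteolysis.

That problem comes with the warmer, longer exposure, and ten minutes at room temperature spares the signal. Your cells are grown in M-CSF and generally release in only three to five. Keep your routine, then: four minutes on the bench, pipette them off, wash and stain.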